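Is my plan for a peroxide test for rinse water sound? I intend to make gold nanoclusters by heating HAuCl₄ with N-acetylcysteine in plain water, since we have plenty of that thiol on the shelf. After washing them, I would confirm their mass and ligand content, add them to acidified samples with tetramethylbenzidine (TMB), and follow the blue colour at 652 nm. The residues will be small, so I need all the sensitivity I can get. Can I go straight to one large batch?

Your colour will come from clusters catalysing the oxidation of TMB by peroxide, so sensitivity depends on how active they are. Mass and ligand content won't tell you that.

With glutathione as the cap, clusters grown at pH 10 are roughly 30 times more active than those grown at the unadjusted pH of about 2, yet look similar on both checks. The reason is unsettled, and the benefit can't be assumed for N-acetylcysteine. Still, pH changes thiol ionisation and gold speciation in any aqueous gold-thiol synthesis, so you risk scaling up a needlessly weak catalyst.

Take a day or two to find out. Make three small batches, leaving one unadjusted and using NaOH to bring the others to about pH 6 and pH 10 before heating. Wash them identically and measure their gold concentrations. Then compare initial rates with equal gold, TMB and peroxide in the same acidic buffer.

If an adjusted batch is several times faster, scale that one up. Otherwise, go ahead with your original recipe.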